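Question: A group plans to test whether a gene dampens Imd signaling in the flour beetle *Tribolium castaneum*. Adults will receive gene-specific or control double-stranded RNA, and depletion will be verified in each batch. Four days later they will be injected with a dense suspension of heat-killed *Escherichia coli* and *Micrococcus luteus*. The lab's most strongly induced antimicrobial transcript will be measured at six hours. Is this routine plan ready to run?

Model answer: Failed knockdown is the standard concern, but verification in each batch covers it. The weakness is that a marker chosen for showing activation is being asked to show overactivation, under a powerful mixed stimulus. A marker may have no capacity left, or may draw on a second pathway that bypasses the inhibitor. Here the dense suspension could exhaust the transcript's range, and the mixture could recruit Toll alongside Imd. Either would favor a false conclusion that the gene does nothing.

In *Drosophila*, six hours after strong *Providencia rettgeri* infection, Diptericins can miss the loss of a negative regulator completely, probably through saturation, although *Attacin D* reveals it. Yet with this heat-killed mixture, even *Attacin D* depends on both pathways and can miss Pickle, a repressor of Relish-only transcription. Results in flies vary among labs, and for beetles these are only suspicions.

The plan therefore needs a pilot. The group should measure several transcripts with the intended stimulus after depleting Relish or disabling Toll signaling, and prefer one that loses induction only in the first case. If none does, they should try another stimulus. They should also run weaker challenges to look for a ceiling and, if possible, deplete a known Imd inhibitor. The chosen transcript should then exceed the challenged control before any negative result is believed.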